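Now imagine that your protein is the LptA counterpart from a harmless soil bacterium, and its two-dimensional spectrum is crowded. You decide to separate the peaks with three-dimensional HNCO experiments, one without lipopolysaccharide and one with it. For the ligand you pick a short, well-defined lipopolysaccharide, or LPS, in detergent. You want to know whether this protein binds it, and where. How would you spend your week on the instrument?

A quick report would call two identical spectra proof that the protein ignores LPS, and it could be dismissing a real binder. Your short ligand is rough LPS, missing the O-antigen. With the soluble E. coli transport proteins, that form can show nothing even in detergent, yet purified smooth LPS at 0.8 mg/mL moves peaks enough to map. For your soil protein, treat that as a pattern to check for.

You might guess that the sugar chains disperse the lipid. They may, but chemistry could also explain the contrast, and the matter isn't settled. Smooth LPS still clumps, and finer clumps needn't release more monomer.

So start with smooth, and budget for several spectra. Record your reference, add roughly 0.1 mg/mL, and run a matched buffer control. Before each new dose, divide every intensity by its starting value. Why bother? Some sugar-binding and membrane-binding proteins go dark across a domain. Then you can name only that domain, and cutting the dose may never reveal shifts. If your signals stay strong, work up to 0.8 mg/mL and map the clusters exceeding two standard deviations.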